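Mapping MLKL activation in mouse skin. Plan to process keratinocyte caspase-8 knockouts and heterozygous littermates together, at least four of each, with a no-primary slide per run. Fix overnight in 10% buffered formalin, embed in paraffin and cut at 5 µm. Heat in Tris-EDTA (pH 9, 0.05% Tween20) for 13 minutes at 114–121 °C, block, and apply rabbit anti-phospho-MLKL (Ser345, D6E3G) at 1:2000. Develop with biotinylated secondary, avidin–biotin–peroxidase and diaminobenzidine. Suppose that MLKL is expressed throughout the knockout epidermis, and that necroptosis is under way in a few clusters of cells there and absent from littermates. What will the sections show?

Think of a keratinocyte in one of those clusters. RIPK3 has phosphorylated its MLKL at Ser345, and the protein is assembling into oligomers and moving to membranes. When you excise the skin, the cell loses its oxygen supply and its ATP starts to fall, while phosphatases keep working until formalin reaches them. Could the mark disappear in that interval? It would have to be mostly removed before fixation, but mouse epidermis is only tens of micrometres thick, or somewhat more when inflamed, and formalin gets into thin skin pieces quickly. With prompt immersion, substantial loss is unlikely. Those few minutes are also unlikely to start necroptosis in neighbouring cells, since that usually takes an hour or more. Once fixed, the phosphoserine should tolerate embedding and your brief alkaline heating, which exposes the epitope.

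The neighbouring cell holds plenty of unphosphorylated MLKL, so I also considered whether the antibody would stain it. Your no-primary slide wouldn't reveal that, and littermates might express less MLKL. However, cross-reactivity would have to be strong enough for the diffuse inactive protein to rival the locally concentrated phosphorylated form. D6E3G is a phospho-selective monoclonal, and at 1:2000 that is unlikely. The knockout section also provides its own comparison, because recognition of total MLKL would stain the whole epidermis.

Finally, endogenous biotin in sebaceous glands or peroxidase in infiltrating leukocytes could produce brown deposits. These would also appear on a knockout no-primary slide, and they are unlikely to resemble clusters of keratinocytes, particularly if your blocking includes a peroxide step.

You should see a few discrete clusters of brown keratinocytes in the knockout epidermis, with cytoplasmic staining that may be punctate or concentrated at the membrane. The surrounding epidermis should be largely unstained despite expressing MLKL, and littermate epidermis should be essentially negative. The pattern will map MLKL activation, although an individual 5 µm section may miss the sparse clusters.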